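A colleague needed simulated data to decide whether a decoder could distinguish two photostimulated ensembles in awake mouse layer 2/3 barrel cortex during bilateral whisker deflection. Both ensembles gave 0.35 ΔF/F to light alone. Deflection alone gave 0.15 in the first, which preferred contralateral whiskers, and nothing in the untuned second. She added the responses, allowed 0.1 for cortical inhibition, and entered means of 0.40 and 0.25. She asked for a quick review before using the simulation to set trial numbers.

The first ensemble is well driven by the very whisker input that accompanies the light. Such cells reach about the sum of their separate responses, so remove their discount and enter 0.35 + 0.15 = 0.50. Keep 0.25 for the second, because the shortfall of roughly 0.1 ΔF/F falls on untuned and ipsilateral-preferring cells. The gap grows from 0.15 to 0.25, so her version would call for too many trials. Evidence for these sizes is limited, so check each ensemble with interleaved light, whisker, combined and blank trials before fixing the schedule.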